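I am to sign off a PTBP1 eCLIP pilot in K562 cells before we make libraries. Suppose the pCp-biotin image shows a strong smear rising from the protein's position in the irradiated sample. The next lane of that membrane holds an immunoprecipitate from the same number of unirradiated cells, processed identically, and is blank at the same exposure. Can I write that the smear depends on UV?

I would hesitate if I had only the irradiated lane. On some nitrocellulose, human eCLIP immunoprecipitates give labelled-RNA signal without crosslinking, typically around a tenth as much as with it, so the membrane in use needs its own control.

Here that control is already in the next lane. It has matching cell numbers, the same sheet and the same exposure, and it shows nothing. Whatever produces the background elsewhere, it contributes nothing detectable to this image. I will record the smear as UV-dependent and make the libraries on this membrane as planned.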